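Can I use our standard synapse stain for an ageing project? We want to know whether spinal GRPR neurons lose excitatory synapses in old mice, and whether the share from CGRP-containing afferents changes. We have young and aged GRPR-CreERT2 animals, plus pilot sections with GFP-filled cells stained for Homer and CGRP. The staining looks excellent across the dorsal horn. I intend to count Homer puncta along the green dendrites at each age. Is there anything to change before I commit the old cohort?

A punctum appears in your images when a synapse binds enough antibody to stand out, so your count reflects both synapse number and staining strength. On mouse GRPR neurons, many excitatory synapses show little or no Homer signal, although adjacent synapses stain well and Homer1 mRNA is not reduced. The cause is unknown, and you cannot assume that the missed share is equal across ages or inputs. Count with virally expressed PSD95-tagRFP instead.

1. Combine about 5 × 10⁹ genome copies of AAV9-hSyn-flex-PSD95-tagRFP with 2.6 × 10⁸ of AAV8-CAG-flex-GFP per 300 nl injection. Deliver this to lumbar cord, 400 µm lateral and 300 µm deep, at 30–40 nl/min.
2. Give tamoxifen four to five days later. Perfuse with 4% formaldehyde roughly 18 days after surgery.
3. Stain 60 µm sections for GFP and CGRP, leaving red for the tag. Add Homer to some.
4. Image with a 63×/1.4 objective at 0.3–0.5 µm steps, ideally with Airyscan.
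5. Hide CGRP and mark red puncta in the spines and shafts of dendrites carrying both constructs. Most spines should have one. A dendrite with Homer but no tag probably missed that vector.
6. For density, divide complete counts on traceable segments by their length. Totals per cell need sparse labelling and reconstruction.
7. For input fractions in tangled areas, pick one punctum per 3 µm grid square by a fixed rule. Collect at least 100 per region, over several regions and sections per mouse. Reveal CGRP and divide apposed puncta by sampled puncta. If you sample only the CGRP plexus, report a plexus-specific value or multiply by the share of all puncta lying there.

Score tagged puncta lacking Homer to see what your original plan would have missed. The tag is not proven to reveal every synapse, and overexpression can change synapse size and number. At both ages, therefore, check that puncta face glutamatergic boutons and compare spine density with GFP-only animals.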